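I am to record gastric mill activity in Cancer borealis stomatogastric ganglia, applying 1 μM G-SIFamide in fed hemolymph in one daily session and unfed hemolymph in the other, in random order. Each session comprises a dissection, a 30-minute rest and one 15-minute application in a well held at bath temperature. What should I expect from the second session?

Static wells can warm up, but mine is temperature controlled. What gives me pause is using one stimulus twice a day, since a first encounter can blunt the next. Poorly coordinated mice can look normal on a rotating rod they have met before, possibly through practice. In this circuit, one dose in hemolymph suppresses later gastric mill activation for hours.

That requires the same tissue to meet the peptide twice, though, and each of my sessions starts with a dissection. The afternoon ganglion never saw the morning's dose.

So I expect no carryover. Most ganglia should produce the rhythm in either session, probably for more of the recording in fed hemolymph. I'll run the schedule as written.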